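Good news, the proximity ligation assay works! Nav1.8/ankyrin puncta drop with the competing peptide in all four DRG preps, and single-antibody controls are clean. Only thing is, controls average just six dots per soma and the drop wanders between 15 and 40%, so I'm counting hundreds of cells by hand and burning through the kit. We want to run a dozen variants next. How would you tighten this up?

I'd automate the counting first. Take confocal stacks through whole somata at fixed settings, segment on a neuronal marker in CellProfiler or Fiji, and validate one spot threshold against your hand counts.

At six dots, counting noise alone is about 40% per cell, but only 4% across 100 cells, so the remaining wander probably reflects preps or staining. Score 100 to 150 cells per condition, normalize to area and same-prep controls, and treat preps as replicates. Titrate both primaries and fixation once to raise signal without merging dots. Small chambers needing 15 to 20 µl will stretch the kit.

Include scrambled and parent peptide in every run. This window will separate active from dead variants, but to rank twelve, I'd use a fluorescence polarization competition assay and confirm the best three by PLA.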